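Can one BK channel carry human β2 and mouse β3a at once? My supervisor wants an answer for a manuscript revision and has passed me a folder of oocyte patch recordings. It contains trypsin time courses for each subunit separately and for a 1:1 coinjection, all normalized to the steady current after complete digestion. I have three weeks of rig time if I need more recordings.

Before fitting anything, I must inject new mixes with β3a in 4-, 8-, 12- and 24-fold excess over β2, keeping β2 about level with α. At 1:1, β2 hides its partner, however well that partner expresses alone. Even quadrupling β3a brings back only around half its slow tail, and remaking the cRNA is unlikely to help.

My second priority is to keep raw ratios out of the models, where they can prevent convergence. With R as injected β3a divided by β2, the working β2 fraction is p = s/(s + R). The competitive edge s must be common to all mixes, so I need parallel cRNA preparations and a single oocyte batch.

I will repeat the controls in that batch and fit [1 − exp(−t/τ)]^n, looking for exponents near four and well-separated time constants. Writing a = exp(−t/τ2) for β2 and b = exp(−t/τ3) for β3a, I can test random assembly, [1 − pa − (1 − p)b]^4, against segregation, p(1 − a)^4 + (1 − p)(1 − b)^4. Only s floats in each global fit.

Residuals offer only modest evidence, so I'll also collect at least 40 sweeps per single channel near 1:8. An intermediate frequency of β3a-type tail openings would indicate coassembly.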